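Normal cargo release might persuade you that cells expressing a probe for the endosomal lipid PI3P are undisturbed. In fact, the probe ties up the lipid and disperses the central recycling compartment. Cargo apparently leaves by another route.

Similarly, the flashes used to measure photosynthesis add little light, yet frequent ones can inhibit chilled, brightly lit plants, possibly by swamping electron transport. In each case, a reassuring number hides a measurement's effect on its subject.

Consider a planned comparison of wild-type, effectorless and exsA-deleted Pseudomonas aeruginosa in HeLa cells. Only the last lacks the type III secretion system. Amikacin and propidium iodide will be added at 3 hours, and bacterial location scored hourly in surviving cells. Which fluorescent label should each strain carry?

With arabinose-inducible GFP throughout, induction would be the disturbance, and brightness and viable counts the false reassurance. By an unknown route, it can reduce secretion and cytoplasmic spread, drawing wild type towards the vacuole-bound exsA mutant.

Lowering the dose is not a proven fix, so change the label. Give the wild-type and effectorless strains GFP under a type III secretion promoter. Only the exsA mutant, which cannot activate it, gets inducible GFP, with 1% arabinose at 3.5 hours. Compare location, never brightness, and report that the promoter reporter undercounts vacuolar bacteria by missing those whose system stays off.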